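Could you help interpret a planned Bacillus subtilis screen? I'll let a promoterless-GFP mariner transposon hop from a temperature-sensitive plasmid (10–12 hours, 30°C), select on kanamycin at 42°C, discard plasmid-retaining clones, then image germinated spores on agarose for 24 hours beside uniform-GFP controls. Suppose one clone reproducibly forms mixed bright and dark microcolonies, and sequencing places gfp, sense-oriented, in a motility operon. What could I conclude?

A promoterless gfp inserted in the sense orientation reports transcription arriving from upstream. The uniform-GFP controls share the germination, agarose and imaging conditions, so their even fluorescence would argue against those conditions producing the bright and dark cells.

One thing the controls cannot cancel is a second insertion. Transposition for 10–12 hours could produce one, but such clones should be a minority, and discarding plasmid-retaining clones removes the transposase needed for further hopping. Moreover, two steadily expressed copies would simply add to give uniform fluorescence. To mislead, an extra insertion would have to report another variable promoter or disrupt a regulator of this one. That coincidence is much less likely than the mapped insertion explaining the pattern, since B. subtilis motility genes are well known to switch between on and off states.

The clone also differs from the controls in carrying a disrupted motility operon, possibly with polar effects downstream. Flagellar assembly feeds back on SigD through FlgM, and sigD itself lies near the end of the fla/che operon, so the insertion could substantially alter the bright fraction, depending on its position. There is little need to invoke it as the origin of the heterogeneity, however, because intact cells already show this behaviour.

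The reasonable conclusion is that the screen has identified a motility locus transcribed heterogeneously among genetically identical cells, consistent with the known split between motile and chaining cells. The proportions and switching rates apply to the insertion strain, and mixed colonies alone do not prove a bistable mechanism. A backcross would confirm linkage, and an ectopic promoter fusion in an intact background would give the wild-type values.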